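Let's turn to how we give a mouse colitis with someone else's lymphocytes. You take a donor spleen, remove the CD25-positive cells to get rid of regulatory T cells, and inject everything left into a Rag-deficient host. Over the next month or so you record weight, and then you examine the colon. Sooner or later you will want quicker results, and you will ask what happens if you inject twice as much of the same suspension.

You may get healthy mice. Regulation is rebuilt inside the host when three things coincide: plenty of conventional CD4 cells, B cells, and the few Foxp3-positive cells that lack CD25. So count cells, multiplying your total by each fraction. Twenty million splenocytes carry roughly three million conventional CD4 cells, and you get disease. Forty million carry six million, which can protect at identical proportions. Purified CD4 cells won't behave that way, since the B cells are missing. Stay near twenty million. Nobody knows the boundary well, so compare doses yourself with four-week histology.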